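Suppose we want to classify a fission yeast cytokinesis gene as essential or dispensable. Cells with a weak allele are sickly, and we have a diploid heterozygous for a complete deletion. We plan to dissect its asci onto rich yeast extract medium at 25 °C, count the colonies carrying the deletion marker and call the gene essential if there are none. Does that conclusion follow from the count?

Expected mutant colonies equal half the spores dissected, multiplied by mutant survival on that medium. Zero therefore says nothing certain about another medium. In W303 budding yeast, hof1Δ spores can all die on rich medium while most grow on synthetic. In fission yeast this is only a risk, so test it. Dissect about ten tetrads each onto rich and supplemented synthetic glucose medium, allow a week at 25 °C, genotype, and compare mutants with their sisters. Keep whichever medium works better. If both fail, try cooler incubation, then a covering plasmid or conditional allele.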